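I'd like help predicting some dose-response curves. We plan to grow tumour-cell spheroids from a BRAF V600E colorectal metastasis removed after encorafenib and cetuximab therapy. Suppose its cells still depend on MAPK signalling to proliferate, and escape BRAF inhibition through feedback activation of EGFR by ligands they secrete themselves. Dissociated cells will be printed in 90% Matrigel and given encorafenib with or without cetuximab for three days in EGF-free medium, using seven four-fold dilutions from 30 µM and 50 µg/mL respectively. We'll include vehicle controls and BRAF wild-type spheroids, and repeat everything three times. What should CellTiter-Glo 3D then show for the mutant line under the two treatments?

Let's draw the loop first. Encorafenib inhibits mutant BRAF, ERK activity falls, and the brake on EGFR is released. The cells' own ligands then drive RAS and RAF dimers, restoring ERK activity. Cetuximab interrupts that rescue. EGF-free medium preserves the loop because the cells supply the ligand, and it spares the antibody competition from added EGF. Prior treatment might make us suspect a downstream bypass, but we are supposing that escape still runs through EGFR.

What differs between our wells and a patient? We have no immune effectors, so we lose antibody-dependent killing. That would erase the combination's advantage only if cetuximab worked almost entirely through immunity here. The escape we have drawn is stopped by receptor blockade itself. We also have dense Matrigel, but antibodies should cross a small printed drop in roughly hours, and 50 µg/mL is about 330 nM, far above cetuximab's binding constant.

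Next, what differs between treated and vehicle wells? Matrix and lysis effects should largely cancel, since both start from the same cells in the same gel. ATP per cell may not cancel, because arrested cells can shrink, but that would tend to deepen the apparent inhibition without reversing the order. Growth rate also won't cancel against the wild-type line, so our cleanest comparison is between treatments within the mutant line. Three days allows only a few doublings at most, so even complete arrest can leave substantial signal.

We should therefore see encorafenib alone give a shallow, incomplete fall in ATP, while adding cetuximab gives lower luminescence, a left-shifted curve and a smaller area under it. The gap should be clearest at intermediate doses. It may narrow at the bottom, about 7 nM encorafenib and 12 ng/mL cetuximab, where blockade is partial, and at 30 µM, where encorafenib loses selectivity. The combination need not drive the signal to zero.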